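It is easy to blame the wrong defect when the Rev mutant L95D fails to carry RNA out of the nucleus. This equine viral protein was altered to stop its copies from assembling, but it also ends up in the wrong part of the cell. Even RNAs needing little assembly are stranded, so the requirement is exaggerated.

Intramembrane proteases offer a second example. Replacing a catalytic aspartate can abolish both cutting and protective binding, making a partner's stability seem to depend on cutting. A different inactive mutant that retains the protection exposes the mistake. Both tools are less selective than their users intend.

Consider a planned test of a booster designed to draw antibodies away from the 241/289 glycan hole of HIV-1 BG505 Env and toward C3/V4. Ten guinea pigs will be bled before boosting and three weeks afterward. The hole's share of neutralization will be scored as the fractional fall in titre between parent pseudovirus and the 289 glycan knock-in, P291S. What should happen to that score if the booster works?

The score equates one modification with one function, whereas shared structure lets a modification disable several. Blocking hole antibodies corresponds to blocking assembly or cutting, and the hidden second defect is that P291S also blocks C3/V4 antibodies. To the extent that the new antibodies share this sensitivity, the score will stay high, and a successful booster could be discarded.

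P291S escape therefore cannot establish hole specificity. Nor does one replacement mutant settle matters, since the 241 knock-in can block fusion-peptide antibodies. Test both bleeds against separate 241, 289 and 465 knock-ins alongside C3/V4 mutants, flagging relative titres below 50%. A successful shift should show fading sensitivity to the 241 knock-in, with growing losses at 357–360 or 396 and dependence on glycans 339/392. The residue changes alone are insufficient, because they also impair C3/465 antibodies. Favor that epitope when T465N causes loss too and the other knock-ins are largely tolerated, but confirm by footprint, as T465N's ability to separate the two sites is unproven.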